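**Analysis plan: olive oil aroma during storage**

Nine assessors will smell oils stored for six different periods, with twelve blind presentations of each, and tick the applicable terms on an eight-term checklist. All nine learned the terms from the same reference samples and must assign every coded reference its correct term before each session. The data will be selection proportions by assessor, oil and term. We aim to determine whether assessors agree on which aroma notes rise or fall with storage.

We will correlate the assessors' proportions directly, matching oil to oil and term to term, after subtracting each assessor's mean for each term. We will report the mean pairwise Pearson correlation and jackknife assessors for its confidence interval.

Such correlations understate agreement when people express the same change through different words, which calls for correlating each person's distances between stimuli instead. Here, common references fix the meaning of every term, and usage is verified each session. The columns are therefore comparable, and the ordinary analysis answers our question about particular notes.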